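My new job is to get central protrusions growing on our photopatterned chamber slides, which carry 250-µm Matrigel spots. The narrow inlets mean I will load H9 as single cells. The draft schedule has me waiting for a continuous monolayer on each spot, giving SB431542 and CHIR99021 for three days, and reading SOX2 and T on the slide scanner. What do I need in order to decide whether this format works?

The diameter looks reasonable, since central protrusions form at 200–350 µm. Waiting for a monolayer bothers me more. On 350-µm islands seeded with H9 aggregates, full colonies mostly turn into domes. I'm changing both size and seeding method, so I can't assume identical behavior, though inducing with room left on the spots is still my best bet. Following the draft could make me reject perfectly good slides.

I'll load chambers from a single suspension so that they reach around 50%, 70%, 90% and 100% coverage on the same afternoon. All will then go into neural induction medium with 10 µM SB431542 and 3 µM CHIR99021, exchanged every day for three days.

The scanner can't answer my question, because dense colonies that never protrude usually still have SOX2 inside and T at the perimeter. I need confocal cross-sections to tell a peak with flat tissue around it from a mound as wide as the spot.

I'll run those four conditions first, then try the densest one that consistently protrudes as our working setting.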